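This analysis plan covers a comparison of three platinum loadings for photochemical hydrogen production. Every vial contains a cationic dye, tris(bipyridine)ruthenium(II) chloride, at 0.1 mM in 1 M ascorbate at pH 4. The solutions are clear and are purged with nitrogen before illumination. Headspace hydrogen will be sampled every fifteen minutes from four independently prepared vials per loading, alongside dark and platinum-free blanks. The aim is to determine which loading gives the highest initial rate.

Concentrated ascorbate can abolish activity when it dissolves a flexible cationic dye that works only as an aggregate, and added iodide is then needed to assemble it. The sensitiser here is a ruthenium complex that has a long-lived, reactive excited state in solution. Clear mixtures are therefore expected, and no aggregating salt will be added.

We will fit hydrogen against time over the initial linear region for each vial and subtract the platinum-free blank rate. Loadings will be compared by one-way analysis of variance, with vials as replicates, and differences reported with confidence intervals.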